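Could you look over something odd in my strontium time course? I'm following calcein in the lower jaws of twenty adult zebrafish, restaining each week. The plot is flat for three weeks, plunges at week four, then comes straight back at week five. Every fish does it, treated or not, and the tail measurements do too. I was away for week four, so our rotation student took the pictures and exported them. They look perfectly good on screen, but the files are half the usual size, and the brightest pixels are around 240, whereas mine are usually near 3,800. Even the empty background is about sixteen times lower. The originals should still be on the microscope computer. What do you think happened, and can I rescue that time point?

Week four was almost certainly exported as 8-bit, while your usual images hold 12-bit data in 16-bit files. Going from 4,096 levels to 256 divides the values by sixteen and halves the file size, and 3,800 divided by sixteen is about 240. The pictures look fine because the viewer scales the display.

You should be able to rescue it completely. Copy the originals off the microscope computer now, before anyone clears it, and open them in Fiji through Bio-Formats, or re-export as 16-bit TIFFs without scaling. Check that exposure, gain, binning and illumination match your other weeks, then rerun the measurements with the same outlines and background subtraction.

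If the originals are gone or were captured in 8-bit, convert the exports to 32-bit and multiply by sixteen. You lose little precision for bright bone, but this only works if the conversion was linear and identical for every image. Your background suggests it was, though if every file peaks at exactly 255, suspect individual autoscaling. In that case, or if gamma was applied, leave week four out of the intensity analysis. Note any rescaling in your methods.

A saved export preset will stop it happening next time you're away.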